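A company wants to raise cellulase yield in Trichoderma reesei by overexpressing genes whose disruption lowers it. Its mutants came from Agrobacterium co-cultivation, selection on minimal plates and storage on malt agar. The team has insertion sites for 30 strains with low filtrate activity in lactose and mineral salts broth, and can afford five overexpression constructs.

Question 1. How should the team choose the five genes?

Answer 1. Test the mutants' nutrition before ranking their genes. Prepare single-spore cultures without bacteria, and spot matched doses of washed spores, widely spaced, on malt, drug-free minimal and lactose agar. Compare colony size and density with the parent after a week. Favor strains with low activity despite normal broth biomass, and verify their genes by complementation.

Question 2. Why not simply take the lowest activities, given that every strain passed minimal selection?

Answer 2. That selection can let auxotrophs through, perhaps because surrounding hyphae and bacteria nourish them, although this mechanism is unconfirmed. Their share of hits equals their library frequency times their chance of scoring, divided by the hit rate. If nearly all score, a frequency of 0.2% and a hit rate of 1% would give 20%.

Question 3. Suppose adenine restores both growth and cellulase in one strain. Does its gene deserve a construct?

Answer 3. It probably does not. Starvation explains the missing enzyme, which gives no reason to expect extra copies to improve a strain that already makes enough purines.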